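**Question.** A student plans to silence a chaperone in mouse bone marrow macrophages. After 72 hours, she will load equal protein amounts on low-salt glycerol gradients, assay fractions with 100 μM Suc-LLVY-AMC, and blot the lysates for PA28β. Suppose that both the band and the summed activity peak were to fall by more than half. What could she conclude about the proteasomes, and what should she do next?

**Model answer.** Silencing might reduce cell numbers, but equal protein loading means that a smaller harvest would not itself explain the smaller peak.

The real difficulty lies in assigning a change in a pooled signal to the only component examined. When several kinds of particle perform the same reaction, the total may depend very little on that component. Its disappearance can then coincide with a fall caused by something else.

Here the component is PA28. Although it activates purified cores strongly, its complete removal can change macrophage gradient activity only slightly. Dominance of the peak by 19S-capped particles is a plausible but untested reason. Blaming PA28 would thus risk overlooking a second defect, such as inhibition or fewer cores. Nor could she infer that LMP7 had gone. Standard β5 replaces it, and the resulting cleavage has been described as reduced, unaltered and increased in different preparations, with no established explanation.

She could conclude that PA28β is depleted, and suspect an additional defect. Because cleavage does not reliably report loss of either PA28 or LMP7, she should blot every sample for both, adding a core α-subunit blot to see whether there are fewer proteasomes.

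The PA28 evidence is thin and other laboratories' results are mixed, so she must also test the premise. She should process wild-type, PA28-deficient and LMP7-deficient macrophages in replicate, exactly as she does the silenced cells, and express each summed peak relative to wild type. If the PA28 knockout retains much more activity than her silenced cells, PA28 loss alone is an unlikely explanation.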